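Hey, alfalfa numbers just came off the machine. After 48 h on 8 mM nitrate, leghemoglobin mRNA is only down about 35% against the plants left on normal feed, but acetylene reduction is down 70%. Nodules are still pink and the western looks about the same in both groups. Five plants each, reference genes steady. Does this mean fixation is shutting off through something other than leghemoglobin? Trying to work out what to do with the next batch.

Yes, most likely, and that's the normal pattern. Nitrate quickly tightens the nodule's oxygen diffusion barrier and reduces carbon supply to the bacteroids, so nitrogenase slows well before leghemoglobin protein disappears. Nitric oxide may also inactivate some leghemoglobin, which a western wouldn't show.

With the next batch, I'd sample at 0, 1, 2, 4 and 7 days with matched controls, measuring activity, mRNA and protein. At 48 h, also measure acetylene reduction while stepping oxygen from 21% to 30% and 40%. Greater recovery in the nitrate plants points to oxygen limitation. If there's little recovery, look at sucrose synthase and nitrogenase protein, so freeze spare nodules. If your normal feed contains nitrate, add controls raised without it, since even 0.5 mM may lower leghemoglobin mRNA and make that drop look smaller.

Use intact plants in a flow-through system if you can, since handling and acetylene itself both tighten the barrier.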